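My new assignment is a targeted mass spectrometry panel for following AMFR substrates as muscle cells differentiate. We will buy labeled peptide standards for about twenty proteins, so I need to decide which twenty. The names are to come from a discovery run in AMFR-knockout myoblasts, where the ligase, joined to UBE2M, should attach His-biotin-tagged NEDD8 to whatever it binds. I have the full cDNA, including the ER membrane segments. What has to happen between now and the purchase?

The choice that matters most is to build short fusions at the outset. I'll join UBE2M to the cytosolic CUE domain and to CUE+G2BR, as well as to AMFR lacking only its RING. In transfected cells, that long version is expressed but labels poorly, with no detectable modification of the membrane-anchored substrate FAF2. The short ones label more and do modify it. Nobody knows why. If I made only the long one, I might have hardly any proteins to buy standards for.

Next I'll express all three in parallel with tagged NEDD8 in the knockout myoblasts. Unfused AMFR sets my baseline. UBE2M alone and a binding-defective fusion will show what gets tagged regardless of binding.

Before booking the instrument, I need blots for fusion expression, overall NEDD8 conjugates and FAF2 modification. These also tell me how the constructs behave in my own cells. Any fusion, long or short, qualifies if it increases overall conjugates and modifies FAF2. An increase alone could be background, or could mean the fragment lacks the site that binds FAF2. If nothing qualifies, I redesign.

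I'll take two qualifying fusions forward if I can, purifying on nickel and then streptavidin. In the results I'll look for FAF2 and BAG6. AMFR peptides earn no credit, because they probably come from my construct. Nor will I judge specificity by the number of hits. CUE might pick up ubiquitinated proteins quite generally, and I don't want to spend the budget on bystanders.

New candidates then need endogenous co-immunoprecipitation, a binding test with purified proteins, and denaturing ubiquitination assays with and without AMFR overexpression. For the binding test I can use AMFR without its membrane region.

The standards will be chosen from known substrates and the candidates that hold up. Today I'm ordering primers for all three fusions and the controls.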